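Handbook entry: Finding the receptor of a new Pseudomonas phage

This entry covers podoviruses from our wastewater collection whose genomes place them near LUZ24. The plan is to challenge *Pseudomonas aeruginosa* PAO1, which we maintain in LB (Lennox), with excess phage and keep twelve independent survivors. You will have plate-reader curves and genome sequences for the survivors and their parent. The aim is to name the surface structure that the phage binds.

Choose the medium before collecting survivors. Some LUZ24-like phages multiply on PAO1 in LB but kill too weakly to select resistant mutants. In acetate minimal medium they clear it and select mutants lacking their receptor, the polysaccharide Psl. This is known for two close relatives in one PAO1 background, and results differ between labs, so step 2 tests it with our stocks.

1. Prepare LB and MOPS minimal medium with 20 mM acetate, calcium chloride and ferrous chloride. You need both because some O-antigen-targeting phages kill better in LB.
2. Inoculate each at 10⁵ CFU/mL, with and without one phage per cell, in triplicate. Read OD600 hourly for 24 hours at 37°C. The phage-free controls separate killing from poor growth.
3. Choose the medium in which infected cultures stay clear or lyse while controls grow, even if they regrow later. Start with LB if both qualify, and try other conditions if neither does. The curves reveal neither the cause of a difference nor whether survivors have lost the receptor.
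4. Judge by killing, without using Psl level as a guide. Exponentially growing cells carry much less surface Psl in LB, which may matter, but growth rate or O-antigen shielding could instead be responsible.
5. Grow the parent to OD600 0.5 in the chosen medium. Mix about 10⁵ cells with 10⁸ PFU per 200 µL well of a 96-well plate. Seal and shake at 37°C for 36–48 hours so that survivors can grow out.
6. Streak survivors from separate wells three times to purify them, then confirm resistance. Expect turbid plaques on the parent. Keeping one medium throughout works, though it has not been shown to beat switching.
7. Sequence the mutants alongside the parent to exclude existing variants. Test candidates by adsorption and complementation, since resistance can arise without receptor loss.

Keep LB if it gives clearing and confirmed receptor mutants. Otherwise, select in acetate medium whenever the phage clears PAO1 there.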